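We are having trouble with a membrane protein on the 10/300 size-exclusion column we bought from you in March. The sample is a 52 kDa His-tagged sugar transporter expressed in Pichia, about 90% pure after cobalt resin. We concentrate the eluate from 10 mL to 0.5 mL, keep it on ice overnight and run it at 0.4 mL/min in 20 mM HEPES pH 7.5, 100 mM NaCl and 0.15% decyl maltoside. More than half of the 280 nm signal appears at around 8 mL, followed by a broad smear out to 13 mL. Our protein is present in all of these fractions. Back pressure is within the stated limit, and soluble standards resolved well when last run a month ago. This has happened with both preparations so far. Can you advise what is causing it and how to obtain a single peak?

The most likely cause is that your transporter is aggregating in decyl maltoside (DM), made worse by the 20-fold concentration and overnight hold. On a 10/300 column, 8 mL is about the void volume, and the smear is consistent with smaller aggregates. Your pressure and standards make a column fault unlikely.

First, try a milder detergent. DM destabilizes many eukaryotic transporters, and 0.15% is less than twice its critical micelle concentration. Solubilize in 1% dodecyl maltoside (DDM) with 0.1 to 0.2% cholesteryl hemisuccinate (CHS), then use 0.03% DDM with 0.003 to 0.006% CHS for both columns. Include 150 mM NaCl, 5 to 10% glycerol and the transported sugar or a known inhibitor throughout, since bound ligand often stabilizes the fold. Run cold, lowering the flow if pressure rises.

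Second, reduce the stress after elution. Desalt promptly to remove imidazole and run the column the same day. Pool only the richest cobalt fractions so that you need less concentration, and use short spins with a 50 or 100 kDa cutoff, mixing between them and checking the filtrate for losses.

To locate the damage, inject equal protein amounts of fresh eluate, fresh concentrate and concentrate held overnight. A void peak in fresh eluate points to the detergent or an earlier step, while one appearing later implicates concentration or storage. A well-behaved monomer with its micelle would typically elute around 11 to 13 mL on a Superdex 200 type resin. Discard the void fractions, as they rarely recover.

If fresh eluate still aggregates in DDM, try lauryl maltose neopentyl glycol (LMNG) at 1% for extraction and 0.005% for running, each with one tenth as much CHS. Should that fail too, induce at 20 to 24°C to improve folding. Before the next run, clean the column according to its instructions and equilibrate with two column volumes of the new buffer.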